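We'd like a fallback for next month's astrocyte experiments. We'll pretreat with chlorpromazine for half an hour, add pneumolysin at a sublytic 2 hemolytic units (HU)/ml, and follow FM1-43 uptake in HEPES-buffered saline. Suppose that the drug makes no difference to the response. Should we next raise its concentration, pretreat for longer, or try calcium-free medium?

All three options press harder on cells that are already coping with a damaging stimulus. An intervention meant to close a pathway can also weaken a cell's resistance to that stimulus. When it does, strengthening the intervention may take you further from an interpretable answer.

Although glia tolerate either reagent alone, chlorpromazine increases cytotoxicity at higher pneumolysin doses and fails to inhibit there, despite working at around 1 HU/ml. The injury may itself bring dye inside, though that remains unproven. Removing calcium also increases lysis. You could collect several apparent failures and discard a pathway that is really involved.

My next move would be to reduce the toxin. Keep the drug as it is, and compare 2, 1, 0.5 and 0.25 HU/ml, since your own threshold needs finding. Include vehicle, drug alone, toxin alone and both, and score propidium iodide staining over the same interval as uptake. Look for a dose that still gives a response, with fewer than about 5% of cells stained and no excess in the combination. Assess inhibition there. If no such window exists, move to dynasore and carry the damage controls with you.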